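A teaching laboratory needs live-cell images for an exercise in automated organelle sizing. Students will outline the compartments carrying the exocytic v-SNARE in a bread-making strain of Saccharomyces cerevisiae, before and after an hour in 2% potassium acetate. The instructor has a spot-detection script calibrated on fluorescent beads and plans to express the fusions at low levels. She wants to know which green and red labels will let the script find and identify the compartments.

Detection requires contrast, C = (spot intensity − surrounding intensity)/noise. A diffuse label gives C near zero even when the organelle survives. In acetate, weakly expressed GFP-Snc1 approaches that limit in almost all cells, whereas GFP-Snc2 remains concentrated on the reorganized trans-Golgi network. It follows that green should be GFP-Snc2, driven by the SED5 promoter at its own locus. Peripheral markers can likewise lose contrast by detaching, so red should be membrane-spanning Drs2-3xmCherry. A baking strain may differ, so compare both paralogs and verify red-green overlap before class.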